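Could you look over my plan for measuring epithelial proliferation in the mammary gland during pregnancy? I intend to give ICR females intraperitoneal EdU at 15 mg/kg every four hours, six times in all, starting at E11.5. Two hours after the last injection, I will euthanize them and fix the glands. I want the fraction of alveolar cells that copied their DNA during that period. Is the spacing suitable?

Your tissue comes from the mother and is collected on the day labeling ends, so you need no offspring. Frequent EdU injections in ICR dams at E11.5–E12.5 do leave almost all pups stillborn or abandoned, although four-hourly dosing a day earlier lets more than half grow up. Someone needing live pups at your stage should start with four 15 mg/kg injections six hours apart. Your experiment ends well before delivery and nursing, and because each pulse labels for only a few hours, close spacing serves your measurement. Keep all six injections and collect as planned.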